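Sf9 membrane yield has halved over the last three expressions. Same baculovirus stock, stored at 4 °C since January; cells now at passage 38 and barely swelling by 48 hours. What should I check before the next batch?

Check the virus first. Infected Sf9 cells should be clearly swollen by 48 hours, so yours are probably underinfected, most likely because the stock has lost titre at 4 °C. Passage 38 is the second suspect, as older cultures can become less productive.

1. Check the uninfected cells. They should double in about 24 hours at 27 °C, with viability above 95% and no contamination. Thaw a low-passage vial now, since it needs around two weeks to recover. If growth is slow, also check the incubator temperature and any new medium lot.

2. Run a small dose test. Infect 25 mL cultures at 2 million cells/mL with your usual virus ratio and with three and ten times as much, alongside an uninfected control. Record count, diameter and viability daily for three days. Well-infected cells stop dividing within about 24 hours and gain roughly 20–30% in diameter by 48 hours. If extra virus restores this, low titre is your answer.

3. Separate virus from cells if that is unclear. Try your stock on a colleague's young cells, and a recently validated virus on yours. Poor infection that follows the stock means new virus, while poor infection that follows the culture means new cells.

4. Measure target expression per cell by western blot or fluorescence. If swelling returns but expression doesn't, the stock may contain defective virus or have lost the insert, and a higher dose won't fix it.

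I would start fresh virus now regardless, from frozen early stock or a new bacmid transfection. Amplify at an MOI of about 0.1, stop at P2, and avoid amplifying the January stock. Titre it and express at an MOI of 2–5, or choose the dose from a small trial. If you can't wait, the old stock at a dose that passed the test will do for one batch.

Store the new virus in the dark with 2% serum, and freeze baculovirus-infected cells as a long-term reserve.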